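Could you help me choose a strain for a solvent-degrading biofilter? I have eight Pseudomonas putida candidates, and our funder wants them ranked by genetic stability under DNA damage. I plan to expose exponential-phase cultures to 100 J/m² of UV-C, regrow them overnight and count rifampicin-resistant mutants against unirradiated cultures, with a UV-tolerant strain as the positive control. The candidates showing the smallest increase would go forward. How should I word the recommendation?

Before ranking, repeat every flat or weak candidate at 5 J/m². In P. putida, 100 J/m² understates or conceals induction even while a tolerant control responds, so your apparent winner could be readily mutable. At each dose, calculate resistant cells per viable cell and divide by the unirradiated value.

For a candidate that stays flat, you can safely write "no induction detected at 5 or 100 J/m²." Calling it "genetically stable" goes too far, since another dose might reveal a response, and so does "lacks Pol V." Hold the recommendation until you have both doses.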